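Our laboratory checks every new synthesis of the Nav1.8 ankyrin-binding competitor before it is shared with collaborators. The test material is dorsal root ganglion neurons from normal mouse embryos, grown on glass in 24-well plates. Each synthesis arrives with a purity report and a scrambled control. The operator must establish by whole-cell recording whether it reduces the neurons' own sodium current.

1. Allocate most wells to stimulated peptide and stimulated scramble, with a few unstimulated wells of each. Resting neurons show essentially no reduction, even with good material.
2. Apply peptides 24 hours beforehand, at a dose that stimulated cells tolerate, because damage also lowers current.
3. **Give each coverslip 250 µM 8-Br-cAMP for 30 minutes at 37°C, directly before patching.** This is the decisive step. It probably recruits surface channels that depend on ankyrin to stay there.
4. Record promptly, alternating groups, because sensitization may wear off. Use small neurons and 500 nM tetrodotoxin to isolate the resistant current.
5. Divide peak current density by (test voltage − sodium reversal potential) to obtain conductance, which corrects for driving force.
6. Confirm that stimulation increased conductance in scramble wells. Without this, a negative is uninterpretable.
7. Release the synthesis if the culture-adjusted confidence interval shows a decrease against stimulated scramble. Fail it only when a valid assay excludes your preset minimum effect, and otherwise repeat. Set that minimum locally, since supporting data are limited.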